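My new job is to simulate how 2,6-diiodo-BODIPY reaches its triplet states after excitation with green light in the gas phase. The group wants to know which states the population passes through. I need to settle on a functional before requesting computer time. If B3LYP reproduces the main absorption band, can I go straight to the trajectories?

That match would only vouch for a local ring excitation. In core-iodinated BODIPYs, B3LYP gets the bright singlets right while putting the iodine lone-pair (n,π*) states over 1 eV too low, because they transfer charge to the ring. Those states and the C–I σ* states carry the strong spin–orbit coupling I need. So I'll benchmark ten excited singlets and ten triplets against ADC(2), matching by orbital character and comparing energies and couplings. I'll plan the trajectories with Tamm–Dancoff BHLYP-D3, which removes most of that energy error, and include S0–S6 and T1–T10.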